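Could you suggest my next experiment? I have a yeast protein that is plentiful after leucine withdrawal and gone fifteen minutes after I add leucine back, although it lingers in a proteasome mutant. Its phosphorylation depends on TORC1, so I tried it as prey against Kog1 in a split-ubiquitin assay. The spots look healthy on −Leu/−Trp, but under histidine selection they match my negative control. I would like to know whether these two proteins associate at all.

The usual first thought is rapamycin, since your plates probably trigger the prey's destruction. However, stabilizing doses arrest growth, lower ones may leave degradation running, and the drug perturbs your bait. Block the proteasome instead. Pour the same agars with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, which is needed for uptake, alongside plates with only DMSO and SDS. After three days at 30°C, look for selective growth above your negative control. This dose rests on one protein pair, so check by immunoblot that your prey accumulates.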